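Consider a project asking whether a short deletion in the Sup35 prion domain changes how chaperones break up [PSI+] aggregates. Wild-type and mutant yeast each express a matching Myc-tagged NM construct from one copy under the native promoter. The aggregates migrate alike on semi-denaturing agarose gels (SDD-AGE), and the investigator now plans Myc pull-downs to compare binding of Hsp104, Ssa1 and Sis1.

These gels support only the statement that there is no detectable difference in the presence of NM. This fragment lacks the folded C domain and joins the aggregates being measured. It can erase a mutation's effect on their size, even with copy number, promoter and mutation all matched. It may do so by recruiting chaperones more readily, although that is unproven.

The first and decisive step is to compare wild type and mutant without any tracer. Run SDD-AGE at matched protein levels, detect with a Sup35 antibody, and base claims about the deletion on this pair.

Second, build the pull-down tag into full-length Sup35 carrying the matching allele. A small epitope between the M and C domains works.

Third, run tagged and tracer-free pairs together. Accept the tracer only if it preserves the direction and approximate size of the difference, and repeat this check for each new mutant.

Fourth, correct the pull-downs for unaggregated protein. Heat lysate aliquots in SDS at 53°C and 100°C, and measure the Sup35 entering an SDS-polyacrylamide gel. The soluble fraction, s, is the 53°C signal divided by the 100°C signal. With the validated tracer, calculate:

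binding = co-captured chaperone / [captured Sup35 × (1 − s)]

Fifth, check a small or absent shift independently in tracer-free strains. Deplete heritable seeds with 3 mM guanidine hydrochloride for about 12 hours, stopping before cells are cured. Wash it out and count seeds during recovery. If conversion is unchanged, slower recovery, larger aggregates and more soluble protein indicate impaired fragmentation. Steady-state seed counts can miss the defect, while a weakened Hsp104 allele can magnify it.

Evidence for masking is limited to one deletion in strong [PSI+] and one strain background. Some mutants behave alike with and without NM, so this deletion may truly have no effect. The tracer-free pair settles the matter.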